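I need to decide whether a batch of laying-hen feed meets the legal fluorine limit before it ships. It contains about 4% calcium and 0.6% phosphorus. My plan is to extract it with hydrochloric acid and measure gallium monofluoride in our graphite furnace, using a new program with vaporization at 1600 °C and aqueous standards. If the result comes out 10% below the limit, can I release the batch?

That result would not be enough, because the program can produce errors larger than your margin. Change vaporization to about 1300 °C before measuring.

At 1600 °C, a simple solution of 0.1 mg/L fluoride reads roughly a fifth low when it contains 200 mg/L calcium, an amount that does practically nothing at 1300 °C. A loss that size would make a feed 10% over the limit appear to pass. Phosphate acts in the other direction: 400 mg/L phosphorus adds about 50% at 1600 °C and about 20% at 1300 °C. The net effect in an extract like yours isn't established, so you cannot assume the error is on the safe side. The extra heat doesn't improve sensitivity either.

1. Extract replicate weighed portions, and dilute each toward 0.1 mg/L fluoride.

2. Condition a zirconium-coated platform with gallium and palladium–zirconium modifier at 1100 °C. Once it has cooled, add the sample, sodium acetate and a second portion of gallium.

3. Pyrolyze at 500 °C, then vaporize at about 1300 °C and read at 211.248 nm.

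4. Replace the aqueous calibration with standard addition, since cooler vaporization leaves some sensitivity changes. Hydrochloric acid at 0.5–1.5 M, for example, still takes about 10–30% off the signal. Spike equally diluted portions with increasing fluoride, fit a line to the blank-corrected signals, and take intercept over slope as the concentration.

5. Review the spectra for phosphate structure, whose contribution survives standard addition. Don't use a clean spectrum to defend a 1600 °C result, because the calcium loss leaves no visible sign there.

6. Calculate mg/kg as concentration (mg/L) × dilution factor × extract volume (L) ÷ sample mass (kg), and convert to the moisture basis specified in the regulation.

Hold the batch until you have the 1300 °C result, then release or reject it under your usual rule for measurement uncertainty.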